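Can a count be reproducible and still be too low? Mobile elements called SVAs sometimes copy adjacent DNA to new locations. Software that requires a minimum length misses the tiniest copied pieces on every run, although comparison with likely parent elements can identify them. Whenever real cases lack a required property, repetition preserves the omission.

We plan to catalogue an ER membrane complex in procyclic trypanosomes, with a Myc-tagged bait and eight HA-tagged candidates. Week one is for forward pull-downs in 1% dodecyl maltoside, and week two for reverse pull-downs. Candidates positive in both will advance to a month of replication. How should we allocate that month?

The schedule narrows the field before any independent examination, so later effort can only confirm the survivors.

| DNA search | Subunit search |
|---|---|
| Minimum length | Recovery in both directions |
| Tiny real segment | Real subunit recovered one way |
| Too few events | Too few members |
| Comparison with parents | Native co-migration |

The match is one of logic. Short DNA is plainly hard to map, whereas the reason for one-way precipitation is unsettled. Results also differ among labs, so check it in your own hands.

Spend the month on all eight, since a failed reverse pull-down cannot rule out a subunit. First replicate native gels of candidates beside the bait, including untagged cells to identify any anti-HA band near 720 kDa. Accept consistent co-migration with specific precipitation either way. Next reserve time for lower detergent concentrations, because a missing band may mean that one subunit was stripped off. Schedule retagging only for bands that remain absent.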